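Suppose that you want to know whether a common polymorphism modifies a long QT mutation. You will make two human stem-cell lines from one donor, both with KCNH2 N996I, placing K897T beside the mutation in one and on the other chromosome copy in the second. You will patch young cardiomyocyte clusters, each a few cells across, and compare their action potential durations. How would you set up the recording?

Most of you would switch on the stimulator, since duration depends on rate. Leave it off for the first few minutes. For this very combination, in one genetic background, immature clusters can differ while beating on their own yet look alike when paced. The probable reason is that a stimulus arrives before the lines have drifted to different starting voltages.

So use perforated patch, inject no holding current, and average at least ten natural beats. Measure duration at 90% repolarisation, upstroke velocity and the take-off voltage just before each upstroke. Measure cycle length too. If your longer line is also your slower line, compare clusters beating at similar rates.

Now switch on, at about 1 Hz, and report what fraction follow. Push towards 2 Hz and you can selectively lose clusters with long action potentials. Pacing is still how we control rate, and it does detect the corresponding difference with A561T.

Specify both durations as endpoints beforehand, correct for two tests, and report both before dismissing the polymorphism.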